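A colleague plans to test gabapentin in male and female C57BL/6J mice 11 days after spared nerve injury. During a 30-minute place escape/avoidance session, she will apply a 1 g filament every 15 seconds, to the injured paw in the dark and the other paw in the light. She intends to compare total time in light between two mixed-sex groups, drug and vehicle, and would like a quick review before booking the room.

I would change the analysis. Under this protocol, vehicle males spend increasing time in the light, but females can show no detectable climb. Session totals can conceal that difference, and mixing the sexes could shrink a real gabapentin effect.

She should first plot each vehicle mouse's percent time in light in six five-minute bins, with the sexes apart, and look at where they start. Each animal's shift is bin six minus bin one. A sex qualifies for the drug comparison when the confidence interval for its mean vehicle shift is wholly positive.

Is this sure to work? No. Shifts are usable, but they have not been established as a better measure of aversion, and the analysis cannot create a female response. The expected male rise is only about 15 percentage points, so she should size groups from pilot variability. Calling that rise avoidance would also take unstimulated injured controls.

I recommend estimating the gabapentin-minus-vehicle difference in shift, with its interval, in each qualifying sex. For a sex that fails, she should show the data and call the drug effect inconclusive.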